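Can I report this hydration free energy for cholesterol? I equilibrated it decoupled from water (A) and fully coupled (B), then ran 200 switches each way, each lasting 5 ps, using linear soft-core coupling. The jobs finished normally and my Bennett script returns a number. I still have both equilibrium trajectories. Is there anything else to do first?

That number may be biased, because fast linear insertion expels water late and dissipates considerable work. Keep soft cores, but rerun with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Using the end-state means μ and standard deviations σ of U_B − U_A, choose E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s pulls lagging configurations toward the moving target, so the cavity forms sooner. Include E's change in the work, add μ_B to Bennett's answer, and check that dissipation drops below your original run's.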